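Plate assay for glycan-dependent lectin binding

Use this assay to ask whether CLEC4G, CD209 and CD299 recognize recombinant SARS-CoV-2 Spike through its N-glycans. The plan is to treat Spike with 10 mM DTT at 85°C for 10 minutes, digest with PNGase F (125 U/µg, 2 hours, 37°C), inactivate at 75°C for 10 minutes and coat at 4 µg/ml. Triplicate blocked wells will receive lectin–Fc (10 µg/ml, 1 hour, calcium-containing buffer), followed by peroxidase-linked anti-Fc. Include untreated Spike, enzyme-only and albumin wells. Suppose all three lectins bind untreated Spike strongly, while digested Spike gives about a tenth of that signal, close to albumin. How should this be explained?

Your digested Spike differs from the untreated sample in having been heated and reduced as well as deglycosylated, so it is fair to ask whether unfolding alone could remove the signal. That would be a serious problem for ACE2 or a conformational antibody, both of which need a folded protein surface. These three C-type lectins, however, bind sugars through a calcium-dependent site. CD209 and CD299 favour oligomannose structures, and CLEC4G favours terminal GlcNAc. Those sugars survive DTT and 85°C and remain attached to the unfolded chain. Unfolding might change their spacing and shift the signal somewhat, but it is unlikely to bring all three lectins close to background on a protein with about 22 N-glycan sites per chain. Denaturation also helps PNGase F reach those sites.

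The plate comparison also relies on both preparations coating reasonably well. Heated, deglycosylated Spike may aggregate, and some could be lost in the tube. To explain your result, though, most of the accessible protein would have to disappear. Denatured proteins generally adsorb well to polystyrene, your protocol includes no detergent to hinder this, and 4 µg/ml is usually near saturation. Residual DTT and released glycans are washed away before the lectins arrive. A modest coating difference is plausible, but a tenfold one is unlikely.

The best explanation is that all three lectins recognize Spike mainly through its N-glycans, and that PNGase F has removed their ligands. The remaining tenth is close to albumin, so it is mostly background and gives no good evidence of a separate protein contact. A mock digest with the same DTT and heating but no enzyme would make a useful confirmation, and I would expect it to retain substantial binding.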